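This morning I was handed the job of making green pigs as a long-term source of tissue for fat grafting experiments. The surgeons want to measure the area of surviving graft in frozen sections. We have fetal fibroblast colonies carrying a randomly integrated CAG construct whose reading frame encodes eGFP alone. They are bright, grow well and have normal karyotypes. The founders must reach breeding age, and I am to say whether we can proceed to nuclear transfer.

I pause over CAG in pigs when it drives H2B-eGFP. That combination can look harmless in cells and newborns, yet be followed by severe neurological disease at three to five months, probably because there is too much histone fusion. For a chromatin label, I would favor lower expression from a knock-in at the beta-actin locus.

Our reading frame contains only eGFP. There is no tagged histone to overproduce, and pigs tolerate free GFP driven by CAG. Whole-cell fluorescence also suits a measurement of graft area, so I have no reason to redesign anything.

I will go ahead with the existing cells. I will confirm that the cassette is intact, check copy number, and choose a few independent colonies with stable, uniform signal, since random insertions can be silenced or disrupt a gene. Founders will receive the normal veterinary care for cloned pigs. Once they are born, I will check fluorescence in fixed, frozen fat, and later confirm transmission by mating to wild types. I can book the transfer today.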